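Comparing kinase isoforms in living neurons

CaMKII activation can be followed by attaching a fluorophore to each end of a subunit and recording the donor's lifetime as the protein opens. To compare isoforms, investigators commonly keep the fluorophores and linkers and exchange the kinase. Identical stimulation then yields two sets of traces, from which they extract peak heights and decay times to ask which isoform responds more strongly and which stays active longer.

Both quantities depend on assembly, because CaMKII sustains activity through phosphorylation between neighbouring subunits. Identical tags can spare one isoform and disrupt another, as lysate evidence suggests for Green Camuiβ. Therefore, size every sensor first. Use fluorescence-detection size-exclusion chromatography to compare it with a singly tagged reference of the same isoform. Later peaks indicate incomplete assembly once a denaturing gel excludes cleavage. If they are substantial, alter the tagging, then repeat sizing and imaging. Until assembly is verified, a weaker or briefer response can be attributed only to the sensor.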